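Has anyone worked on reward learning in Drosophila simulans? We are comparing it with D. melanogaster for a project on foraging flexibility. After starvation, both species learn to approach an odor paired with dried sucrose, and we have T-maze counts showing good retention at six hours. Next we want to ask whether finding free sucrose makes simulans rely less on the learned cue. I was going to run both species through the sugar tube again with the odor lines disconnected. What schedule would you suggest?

Counts like yours arise from flies acting on both their training and whatever happened afterward, including where they last met the sugar. In melanogaster, sucrose alone reduces learned approach when it is offered in a housing-type vial, but leaves it intact in a maze tube. Your plan could therefore make both species look inflexible.

Change the container first. Keep both species, before and after conditioning, in 25 ml vials holding 3 ml of 1% agar and a strip of filter paper, near 23°C and 60% humidity. Make treatment vials the same way and line them with paper bearing dried sucrose. Sham vials get plain liners. Add no scent, since an unfamiliar odor with the sugar preserves the old preference even in a vial.

Three hours after conditioning, tip the flies in for five minutes, running sugar and sham groups together and swapping their order each run. Move them back to sugar-free agar until your six-hour test.

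For each test, take the rewarded-arm count minus the other-arm count, over the total. Average two sets trained with opposite odors to get one replicate, and gather at least ten for each species and treatment. Make sure the shams still remember, then compare the sham-minus-sugar difference between species. To exclude simple fullness, also run flies given ordinary food for five minutes and flies given sucrose three hours before conditioning. Their scores should hold up.

This approach rests on one laboratory's work, and I would not assume that it transfers to simulans. Nobody knows which feature of the vial matters, although it is not mere difference from the training site, since vial-trained flies respond too. Include melanogaster in every session as your positive control. If it shows no decline, check your vials and look for odor contamination before interpreting simulans. Any decline you do see means weaker expression of the memory, which may still be stored.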